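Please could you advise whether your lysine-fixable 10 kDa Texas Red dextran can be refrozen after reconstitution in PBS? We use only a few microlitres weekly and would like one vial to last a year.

Yes, it can be refrozen, but repeated thawing is best avoided, so divide it into single-use aliquots. Stored at -20 °C in the dark, these should last a year.

1. Dissolve the powder fully, typically at 10 to 25 mg/mL, vortexing and warming briefly if needed. If yours is already dissolved and frozen, one more thaw to aliquot it is fine.
2. Spin at about 12,000 × g for five minutes and keep the supernatant.
3. Dispense 5 to 10 µL portions into small, tightly sealing tubes, since smaller volumes tend to dry out.
4. Freeze them in a lightproof box, avoiding frost-free freezers because their warming cycles shorten storage life.
5. Thaw one as needed, mix and spin it briefly, and keep any remainder in the dark at 4 °C for the following week.

If freezer space is tight, make monthly aliquots and keep the current one refrigerated. Sodium azide at about 2 mM prevents microbial growth, but for live cells or injections, leave it out and pass the stock through a 0.2 µm filter before aliquoting. Avoid Tris or glycine in the stock, as they compete with the lysines during aldehyde fixation.

Replace any aliquot that turns cloudy or has a precipitate that will not redissolve.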